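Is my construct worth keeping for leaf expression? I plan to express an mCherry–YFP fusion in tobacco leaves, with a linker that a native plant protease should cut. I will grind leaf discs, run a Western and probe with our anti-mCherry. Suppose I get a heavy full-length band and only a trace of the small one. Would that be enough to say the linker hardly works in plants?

Best answer: No. In lysates of virus particles, anti-mCherry puts cleavage of these fusions several times lower than anti-GFP does, and release imaging, which avoids transfer, better supports anti-GFP. That isn't established for leaf extracts, so test yours. Load a partly cut extract twice, probe once for mCherry and once for YFP with anti-GFP, and compare cut signal divided by cut plus intact signal, keeping exposures unsaturated. Your mCherry figure can follow broad trends but could be far too low. Keep the construct until you have checked the YFP blot and a transfer-free measurement.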